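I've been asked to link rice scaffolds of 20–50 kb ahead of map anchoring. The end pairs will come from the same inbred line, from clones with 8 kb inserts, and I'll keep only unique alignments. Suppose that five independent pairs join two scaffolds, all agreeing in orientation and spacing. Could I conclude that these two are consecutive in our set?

I'd be treating "linked" as "next to", and those can differ. A link that stretches over several pieces connects distant ones, leaving those between to form chains of their own. This is why even dense BAC ends, 120–190 kb apart, can't be trusted to order scaffolds like mine until something shorter, such as a relative's draft, has joined the neighbours. The chains interleave and the assembly swells.

For that to happen, though, a whole scaffold must fit between the two ends of a clone. My inserts are 8 kb, and my smallest scaffold is 20 kb, so none can be hiding there.

Yes, I could call them consecutive. I'll make the join as usual, taking orientation from the reads and the approximate gap from the insert size.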